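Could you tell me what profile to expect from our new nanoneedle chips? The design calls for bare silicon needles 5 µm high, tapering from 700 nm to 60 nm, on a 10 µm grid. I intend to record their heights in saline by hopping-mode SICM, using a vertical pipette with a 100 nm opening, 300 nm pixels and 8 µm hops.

Notice that nearly all of each needle's surface lies along the probe's line of travel. The familiar prediction of a widened, full-height peak assumes that any surface will stop the probe. If stopping depends on a sufficient change in signal, a surface met at a grazing angle may never be registered.

Your wall angle is arctan(640/10,000), under 4°, and the apex is smaller than both opening and pixel. The current will probably stay above the setpoint until the pipette is close to the floor. I would expect an almost level trace, with an error of up to the whole 5 µm, which could make you reject good chips.

Needles like these can vanish from a vertical scan, and the way to reveal them is to face their walls more directly. Set the pipette and hopping axis at θ = 33° above the chip. Hops must exceed H/sin θ, about 9.2 µm, and shadows will extend nearly 8 µm. From the raw, unlevelled coordinates, calculate height as w sin θ + u cos θ, with w pointing back along the pipette and u perpendicular and upward. No critical angle has been established, so compare your first profiles with electron micrographs, checking for damage too.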